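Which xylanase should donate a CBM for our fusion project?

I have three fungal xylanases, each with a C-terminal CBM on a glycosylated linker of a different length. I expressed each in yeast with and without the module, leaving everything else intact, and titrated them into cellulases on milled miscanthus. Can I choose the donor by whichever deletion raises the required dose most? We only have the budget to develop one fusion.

First make each enzyme's catalytic domain without its linker, in the same yeast. Your deletions expose glycosylated linkers, which can themselves hurt performance on biomass, sometimes severalfold. Your apparent winner might just have the most troublesome leftover linker.

Stop each new construct several residues past the domain's last helix, before the Ser/Thr run, because shaving it closer can reduce stability. Check melting points and stay well beneath the lowest.

For each trio, run molar titrations covering at least a hundredfold range with cellulases and time fixed. Find the equal-glucose dose D at several targets, with error bars. Shortlist donors by D(domain only)/D(intact), the net gain from module plus linker. Also calculate D(your deletion)/D(domain only). Values clearly above one reveal inflation, which soluble-xylan assays can miss.

Different groups get different answers about linkers, so let that second ratio tell you whether yours matter under your process conditions. Then confirm the chosen module and linker in the actual fusion, since their benefit may not transfer.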